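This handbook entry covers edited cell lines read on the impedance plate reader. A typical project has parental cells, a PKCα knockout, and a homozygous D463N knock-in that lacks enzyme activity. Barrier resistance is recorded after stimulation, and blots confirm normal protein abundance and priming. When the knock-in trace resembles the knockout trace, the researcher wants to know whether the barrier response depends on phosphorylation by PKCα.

The usual reading is that matching the knockout proves a need for catalysis, but even a clean edit can remove other functions. D463N is primed, yet its ATP affinity is down more than 1,000-fold and its regulation is abnormal. D463H, also inactive, is down roughly 100-fold and reproduces or heightens wild-type behavior.

1. **Make a D463H line too.** This matters most, because disagreement between inactive alleles exposes effects beyond catalysis. Keep parental and knockout controls. Leave the ATP-binding lysine alone, since changing it can disrupt priming.

2. **Obtain ATP and ADP binding curves for all three proteins.** Thermal stabilization at one dose occurs with both mutants and hides their difference. Set up thermophoresis with 10 mM MgCl₂, 50–100 nM labeled full-length protein, and serial twofold dilutions of millimolar nucleotide. Record Kd as a lower bound whenever binding fails to saturate.

3. **Calculate [ATP]/([ATP] + Kd).** This approximates occupancy without ADP competition. At 2 mM ATP, Kd values of 0.5 and 5 mM give 80% and 29%, which might explain differing behavior, although causation is unproven.

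4. **Profile each line's regulation.** Harvest at 0, 4, and 24 hours in 500 nM PMA, and blot for phosphate loss, protein loss, and partitioning in 1% Triton X-100. The allele closest to parental deserves most weight. Never skip this check, because experience across labs is mixed and the cell data derive chiefly from one overexpressing glioma line.

5. **Record resistance in clones with matched PKCα levels.** Otherwise, a shortage of protein can look like lost function.

6. **Interpret the alleles together.** A preserved response in either makes catalysis dispensable in that line, though an exaggerated D463H response warns of a gain-of-function bypass. Loss in both, with one regulated near normally, favors a catalytic role. Follow up with acute inhibition, allowing for the conformational effects of ATP-competitive compounds. With only one allele, report lost catalysis and altered conformation as open explanations.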